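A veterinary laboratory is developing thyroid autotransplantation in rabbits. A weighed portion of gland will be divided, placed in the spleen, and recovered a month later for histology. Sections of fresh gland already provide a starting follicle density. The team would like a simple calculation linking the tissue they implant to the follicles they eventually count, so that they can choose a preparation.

A counted follicle must come from tissue that survived both cutting and the wait for blood. Reasoning from diffusion alone considers only the wait, and so always favors smaller pieces.

To include cutting, take a cube of width d, injured to depth t on every face. Its intact core has width d − 2t. From total mass M, the uninjured mass is therefore M(1 − 2t/d)³. Assuming t = 0.05 mm gives 0.13M at 0.2 mm, 0.63M at 0.7 mm, and 0.73M at 1 mm. Larger pieces should win until hypoxia or bleeding intervenes.

Mouse spleen reperfuses thyroid in about two days, and overmincing is the greater hazard there: 0.2 mm grafts typically vanish, whereas 0.5–0.7 mm grafts endure. Hence mice receive pliable 0.7 mm pieces through a slightly tighter 20G needle.

The model is untested, and laboratories report mixed outcomes, so rabbit dimensions need their own check. Hold M constant across several widths, including the largest safely deliverable, and choose by follicle counts and necrosis in serial sections.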